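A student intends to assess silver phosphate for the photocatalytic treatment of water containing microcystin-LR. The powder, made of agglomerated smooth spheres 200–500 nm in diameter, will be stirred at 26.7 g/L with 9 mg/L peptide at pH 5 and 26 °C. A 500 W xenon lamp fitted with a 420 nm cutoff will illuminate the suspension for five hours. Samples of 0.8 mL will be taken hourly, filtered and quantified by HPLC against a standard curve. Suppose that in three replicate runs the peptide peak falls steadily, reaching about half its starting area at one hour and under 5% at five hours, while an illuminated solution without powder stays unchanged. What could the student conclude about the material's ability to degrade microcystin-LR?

The powder-free control rules out direct photolysis, but it lacks a surface that could carry peptide onto the filter, so I can't assume that adsorption cancels. The load is only 0.34 mg per gram, and spheres this size offer roughly 2–4 m² per gram, enough to hold it in less than a monolayer.

Capacity therefore doesn't exclude adsorption, but the timing argues against it. Smooth, stirred particles should mostly equilibrate within minutes to an hour, giving a drop and then a plateau. Here half remains at one hour, and the loss continues at roughly 0.6–0.7 per hour throughout. Adsorption would need to be both unusually slow and nearly complete to do that. It could inflate the early loss, whereas sustained decay is what I expect from an illuminated, strongly oxidising semiconductor.

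I would conclude that the material removes over 95% of the dissolved peptide in five hours under these conditions, most likely mainly by light-driven degradation. Before assigning that whole percentage or a rate constant to photocatalysis, the student should run the suspension in the dark and extract the spent powder to measure bound peptide. Loss of the parent peak does not establish mineralisation or detoxification.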